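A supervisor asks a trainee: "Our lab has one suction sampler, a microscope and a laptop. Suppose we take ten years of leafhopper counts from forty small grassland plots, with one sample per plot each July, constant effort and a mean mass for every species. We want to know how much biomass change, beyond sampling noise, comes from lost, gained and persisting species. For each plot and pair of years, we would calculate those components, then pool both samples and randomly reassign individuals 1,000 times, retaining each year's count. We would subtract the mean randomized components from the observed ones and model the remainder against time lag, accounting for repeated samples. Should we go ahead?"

There is good reason to correct for sampling, because a species represented by one or two individuals will often appear lost or gained by chance. Constant effort and July sampling limit differences in catchability and season, although weather will still add scatter. Fixed species masses omit changes in body size, but those are probably small beside severalfold swings in leafhopper numbers. The reuse of samples across year pairs is already covered by your model.

Those swings do matter for what the shuffle preserves. Suppose a plot yields 200 individuals one year and 100 in another, with the same species proportions and a mean mass of 2 mg. Biomass falls by 200 mg. Poisson noise on the difference in counts is about 17 individuals, or roughly 35 mg, so the decline is far beyond it. Yet every randomization also assigns 200 individuals to the first year and 100 to the second, giving an average decline of the same 200 mg. After subtraction, the three components sum to zero.

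In general, the randomized components sum on average to the difference in counts multiplied by the pooled mean mass. With constant effort, that difference contains real population change, which we would be discarding as noise. The summed remainder would reflect only shifts towards heavier or lighter species, and species lost because abundance collapsed would also be largely subtracted away.

So I would not go ahead as written, because it could erase most of the change we want to explain. I would instead assign each pooled individual to either year with probability one half, letting the counts vary, as equal effort and no change imply. The expected total change is then zero, while chance losses and gains are still represented. Because leafhoppers are clumped and one sample per plot cannot separate patchiness from temporal change, we should describe the remainder as change beyond random sampling of individuals.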